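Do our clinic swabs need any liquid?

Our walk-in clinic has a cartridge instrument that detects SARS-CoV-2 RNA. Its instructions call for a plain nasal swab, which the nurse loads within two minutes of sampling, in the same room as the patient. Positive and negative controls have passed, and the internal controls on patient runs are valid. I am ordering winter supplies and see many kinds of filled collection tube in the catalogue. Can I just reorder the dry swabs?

Best answer: Yes, reorder the swabs specified for your instrument.

The liquid matters when a specimen has to wait. Over days in an ordinary transport medium, RNases from the nose can break down viral RNA, and someone must then open an infectious tube. For that kind of laboratory testing, tubes can be filled beforehand with proteinase K in water, so that digestion starts at collection and the tube can be heated while still capped.

Your nurse loads the swab within two minutes. There is no journey during which RNA could decay, and no transport tube for anyone to uncap. Putting the swab in liquid would dilute the specimen, and active protease could damage the cartridge's enzymes.

Keep collecting with your normal protective equipment, load each swab promptly, check the internal control and read the result as the manufacturer directs. Continue running external controls on schedule. If you later start sending specimens elsewhere or accepting swabs taken at home, agree on a validated collection tube with the receiving laboratory first.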